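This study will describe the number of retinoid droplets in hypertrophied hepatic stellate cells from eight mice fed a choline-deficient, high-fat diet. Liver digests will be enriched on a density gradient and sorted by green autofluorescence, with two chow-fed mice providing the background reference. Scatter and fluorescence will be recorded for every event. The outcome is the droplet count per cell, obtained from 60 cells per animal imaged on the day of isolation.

A hasty sort of the most granular green events would appear pure while delivering mainly opaque cells without countable droplets. We will therefore impose a side-scatter ceiling and collect the medium band, resolved on a linear axis, preferably using 561 nm scatter. Because the boundary is not widely validated, we will examine test sorts of both bands microscopically and place it where opaque cells begin to predominate. Anticipating that only about half will be intact, we will sort 120–180 events per animal, increased for handling losses, and analyse only cells with discrete droplets.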